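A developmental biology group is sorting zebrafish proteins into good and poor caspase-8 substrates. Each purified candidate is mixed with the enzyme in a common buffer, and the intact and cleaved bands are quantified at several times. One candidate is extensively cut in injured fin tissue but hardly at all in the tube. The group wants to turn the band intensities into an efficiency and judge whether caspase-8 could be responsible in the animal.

Each band records cleavage accumulated in one chemical environment. With substrate S well below Km and constant active enzyme concentration E, dS/dt = −(kcat/Km) × E × S. Integrating over time t gives the fraction cleaved, f = 1 − exp[−(kcat/Km) × E × t]. Therefore, kcat/Km = −ln(1 − f)/(E × t).

However, kcat/Km depends on the protonation of both proteins. Changing E or t only remeasures its value at one pH, which injured cells may not maintain. It follows that pH must be varied too.

Incubate 2 µM candidate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5. Sample at 0, 30 and 120 minutes, check that the enzyme-free protein stays intact, and calculate each efficiency. Then measure intracellular pH in injured fins and use the matching value.

Gasdermin E illustrates the stakes. Caspase-8 cuts it poorly in standard buffer but markedly better at pH 6.5, at the Asp270 site used by caspase-3, and seems to bypass caspase-3 in acidified cells. That evidence is limited and lacks rate constants, so only testing will show whether the zebrafish pair prefers acid.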